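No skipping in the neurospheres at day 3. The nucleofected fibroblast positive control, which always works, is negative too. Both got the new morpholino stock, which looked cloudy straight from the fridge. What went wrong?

The morpholino has most likely come out of solution. They can aggregate in the cold, and a cloudy stock plus a failed positive control suggests both cultures got far less than you intended. This run tells you nothing about the neurospheres yet.

Heat the stock at 65°C for 5 to 10 minutes and vortex. Once it's clear, check the concentration by absorbance at 265 nm in 0.1 M HCl, using the extinction coefficient on the product sheet. If it stays cloudy, dilute to about 0.5 mM with sterile water and reheat. An unconjugated morpholino can also be autoclaved on a liquid cycle. Store it tightly sealed at room temperature, at 1 mM or less.

Before using more neurospheres, nucleofect fibroblasts with the rescued stock alongside any old stock, and read skipping at 24 to 48 hours. Put RNA from an earlier successful run through the same RT-PCR. If only the new stock fails, check its sequence against the previous order and ask for a replacement. If both stocks fail but the old RNA shows skipping, look at the nucleofection. If that RNA is negative too, it's the assay.

Cloudiness that survives heating could be contamination, so look at a drop under the microscope and discard the tube if you see microbes.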